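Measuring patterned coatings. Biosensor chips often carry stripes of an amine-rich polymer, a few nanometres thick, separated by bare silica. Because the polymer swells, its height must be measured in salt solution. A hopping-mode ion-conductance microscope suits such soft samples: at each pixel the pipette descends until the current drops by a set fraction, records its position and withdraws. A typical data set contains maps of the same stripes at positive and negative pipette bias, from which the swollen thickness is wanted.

Take thickness from a step between identically charged surfaces, from atomic force microscopy (AFM) at about 100 pN, or from a modelled standoff correction. Do not take the mean of the two maps.

Each descent ends a distance d above the surface, and d depends on surface charge σ and bias V. It is greatest near zero charge and shrinks for either sign. Reversing the bias roughly mirrors this dependence, so the more strongly charged material still looks too low after averaging. The difference between the maps is useful, however, because it tracks charge contrast almost linearly.

Stripes on bare silica offer no matched step. To correct them, compute d(σ, V) with a Poisson–Nernst–Planck model of the actual pipette, salt and setpoint. Obtain the silica charge from approach curves at both biases, and the polymer charge from the difference map. The thickness is then

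t = h(V) − d(σ_polymer, V) + d(σ_silica, V),

where h is the apparent height. Hopping mode should behave like continuous feedback, but the correction is untested there and on swollen polymers. Check one chip by AFM.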